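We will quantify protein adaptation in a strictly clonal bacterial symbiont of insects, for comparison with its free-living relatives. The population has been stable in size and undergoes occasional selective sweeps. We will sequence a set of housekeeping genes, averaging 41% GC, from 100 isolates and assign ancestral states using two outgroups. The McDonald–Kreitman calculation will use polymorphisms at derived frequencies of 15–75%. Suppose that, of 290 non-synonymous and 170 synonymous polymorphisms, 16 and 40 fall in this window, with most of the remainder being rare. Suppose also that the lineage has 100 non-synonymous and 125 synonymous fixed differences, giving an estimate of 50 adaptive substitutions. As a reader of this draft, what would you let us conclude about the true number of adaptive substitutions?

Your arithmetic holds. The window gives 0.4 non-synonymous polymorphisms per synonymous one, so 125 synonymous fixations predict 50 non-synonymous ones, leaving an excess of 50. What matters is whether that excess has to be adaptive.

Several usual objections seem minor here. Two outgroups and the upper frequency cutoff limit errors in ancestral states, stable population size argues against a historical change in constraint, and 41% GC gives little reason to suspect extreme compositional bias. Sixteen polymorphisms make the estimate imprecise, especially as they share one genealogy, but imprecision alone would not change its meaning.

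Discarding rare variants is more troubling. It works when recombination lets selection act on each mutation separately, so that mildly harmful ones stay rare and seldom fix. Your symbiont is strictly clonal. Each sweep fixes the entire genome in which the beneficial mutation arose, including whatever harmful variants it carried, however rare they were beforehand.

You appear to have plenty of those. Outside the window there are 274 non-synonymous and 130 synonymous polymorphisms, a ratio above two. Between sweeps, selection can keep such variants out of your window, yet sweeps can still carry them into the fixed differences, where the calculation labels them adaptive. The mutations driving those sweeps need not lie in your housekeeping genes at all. Which way is the net error likely to run? Harmful variants lingering inside the window would push the estimate down. However, the ratio falls from above two outside it to 0.4 within it, suggesting that selection removes most of them before they reach intermediate frequency. Sweeps bypass that filter and draw on the large rare pool. I therefore expect non-adaptive fixations to be richer in amino acid changes than your window implies.

A modest difference matters. If their true ratio were 0.6, they would account for 75 differences and the adaptive count would halve. That is only an illustration, because these totals cannot give the size of the bias.

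Passengers in a nearly completed sweep sit at high frequency, so your 75% cutoff also discards variants that could reflect this process.

I would let you conclude that 50 is probably an overestimate, with the true number lower by an unknown amount because deleterious hitchhikers are being counted as adaptive. Recalculate using every unfixed variant at or above 15% and report both values, recognising that this may remove only part of the bias. I am fairly confident of the direction, and would not accept 50 as a conservative figure.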